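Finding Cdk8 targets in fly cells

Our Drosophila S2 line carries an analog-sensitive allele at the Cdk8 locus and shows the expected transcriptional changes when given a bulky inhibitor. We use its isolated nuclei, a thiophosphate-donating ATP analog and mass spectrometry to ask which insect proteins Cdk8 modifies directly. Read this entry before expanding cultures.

1. Express additional tagged analog-sensitive Cdk8 in this line, because inhibitor-responsive cells can still label too faintly to reveal real substrates.
2. Confirm the increase by immunoblot and cyclin C binding by immunoprecipitation, since the kinase needs its partner.
3. Compare alkylated samples with and without extra kinase on a thiophosphate ester blot, as the benefit is unproven in flies.
4. Validate hits by inhibition at endogenous levels, because surplus enzyme can label spurious targets.

Skip the addition if the original line gives strong specific labeling and recovers known substrates.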